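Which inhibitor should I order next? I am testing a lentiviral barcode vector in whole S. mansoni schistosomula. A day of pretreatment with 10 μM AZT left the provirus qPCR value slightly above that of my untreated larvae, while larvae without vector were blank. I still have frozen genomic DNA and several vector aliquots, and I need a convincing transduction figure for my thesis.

Use heat-inactivated vector and junction sequencing for that figure. Intact schistosomula can show equal or higher signal under antiretrovirals despite integration, even with nevirapine, which requires no activation. Another drug is thus no dependable remedy, although evidence is sparse and modest inhibition remains possible.

Expose larvae to matched doses of DNase-treated vector, one heated for two hours at 65°C, and check that heating brings the signal to background. Sequence your frozen DNA for junctions where the vector's terminal CA directly adjoins uniquely mapped worm sequence. Together, those findings would support transduction.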